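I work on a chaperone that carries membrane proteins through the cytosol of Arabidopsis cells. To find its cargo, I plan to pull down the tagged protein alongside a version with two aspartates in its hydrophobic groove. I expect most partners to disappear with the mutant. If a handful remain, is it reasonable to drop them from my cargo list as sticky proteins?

A quick cut like that could throw genuine cargo out with the background. Human TRC40 shows how: groove aspartates reduce binding of most clients, but leave golgin-84 bound and increase recovery of CASP and giantin. Put lysines at those positions and golgin-84 binding falls substantially, whereas CASP still binds strongly. Your plant chaperone need not behave the same way, but one mutant cannot tell you whether it does.

Make a version with lysines at exactly the two positions you chose. Run empty vector, parent, aspartate mutant and lysine mutant together, using cytosol without detergent or crosslinker. Blot every survivor, whatever its sequence, and divide its signal by the recovered bait. Include a known cargo protein to check that the aspartates weaken ordinary binding.

A partner that drops with either mutant is groove-sensitive. One that stays above empty vector with both might use another surface, and should not be called background. Keep the handful on your list while you run the four pull-downs.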